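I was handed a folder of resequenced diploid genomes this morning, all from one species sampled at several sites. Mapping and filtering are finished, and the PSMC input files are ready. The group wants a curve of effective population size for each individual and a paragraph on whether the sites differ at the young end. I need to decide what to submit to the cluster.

The young end is where one inflated interval can pass for a boom and crash. I could split the first interval throughout, but that might repair some curves while putting spikes into others. Plausibly, merging forces one size onto a changing history, while splitting leaves too few events per parameter.

So I need three jobs per genome, identical except for `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. I cannot drop the first, since it alone can reveal a spike common to both splits.

I will overlay them, divide each recent interval's size by that of its taller neighbor, and take whichever run has the lowest maximum for that individual. If all are clean, I will stay with the unsplit run. Rises across several intervals carry no penalty, and a spike present in all three leaves that period unresolved.

My paragraph will list the choices and claim only site differences that also hold under a common pattern. The supporting evidence comes from one mammal species, so I will cross-check with SMC++. Roughly the last thousand generations stay uninterpreted.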